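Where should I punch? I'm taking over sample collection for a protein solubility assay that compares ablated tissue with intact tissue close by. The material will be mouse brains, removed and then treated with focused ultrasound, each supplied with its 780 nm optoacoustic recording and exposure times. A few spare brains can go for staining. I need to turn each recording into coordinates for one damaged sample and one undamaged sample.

I can't equate modest brightening with intact tissue. The core loses signal after its initial climb, before sonication ends, and its neighbours can overtake it. I'll map damage by finding which concentric shells depart from a smooth heating curve, plateaus included. That map is rough and often a shell too small, so the first unflagged shell won't count as intact.

Since results vary among labs, I'll stain the spares, including a mildly warmed one. If downturns match injury, I'll punch the core and well beyond the mapped edge. Failing that, stained sections will guide me.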